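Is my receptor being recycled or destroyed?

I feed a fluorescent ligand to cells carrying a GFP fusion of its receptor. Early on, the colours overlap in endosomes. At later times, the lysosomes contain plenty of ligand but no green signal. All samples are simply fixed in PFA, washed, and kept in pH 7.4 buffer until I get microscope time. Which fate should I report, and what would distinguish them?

You cannot report either yet, because the receptor could be sitting in those lysosomes with its tag dark. First look at cells that have been permeabilized at neutral pH.

The fraction of EGFP that fluoresces is about 1/(1 + 10^(6 − pH)), which gives 3–9% at pH 4.5–5. A ligand dye like Alexa 647 has no such problem. It is tempting to think that PFA and a stay in pH 7.4 buffer take care of this, but GFP can remain undetectable after both and then show up with saponin.

Here is how to check.

1. Pulse cells with fixable dextran for one hour, chase for six hours, and run your uptake. Prepare no-ligand and untransfected dishes too.
2. Fix two matched sets for 15 minutes in 3.4–4% PFA.
3. Give one set 20 minutes at room temperature in neutral PBS with 0.25 mg/mL saponin. Leave the other without detergent. This is the step that matters most.
4. Stain the saponin set for LAMP-1, then image everything in neutral buffer without changing acquisition or display settings.
5. Subtract background and compare GFP inside dextran-positive spots in both sets. Don't switch to LAMP-1 outlines for one set, since they include late endosomes, where GFP may survive better.

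If green appears, the tag got there and was hidden. Your no-ligand dishes tell you whether ligand sent it there.

If it doesn't, try a receptor antibody and lysosomal protease inhibitors, because saponin won't rescue a digested tag. Write "not detected" and specify the preparation. You can also blot total receptor across 24 hours. Loss favours degradation, but unchanged levels don't rule out arrival.

The evidence for this unmasking is thin, and leftover acid is only a plausible explanation, so let your matched dishes decide. For future live imaging, choose an acid-tolerant tag such as mCherry.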